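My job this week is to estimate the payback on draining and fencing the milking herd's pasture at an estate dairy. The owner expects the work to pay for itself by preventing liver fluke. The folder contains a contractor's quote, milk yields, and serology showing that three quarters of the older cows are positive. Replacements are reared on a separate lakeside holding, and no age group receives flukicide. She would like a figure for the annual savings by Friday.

Any savings depend on cows catching fluke on that pasture. Untreated lakeside infections could apparently keep even this many positive for years, in which case drainage would prevent little.

I need numerical antibody values by age, plus faecal results. Moderate, waning antibodies with scant eggs would suggest carryover, while persistently high levels, strong coproantigen and several shedders would suggest fresh infection. Those patterns are only provisional, so I will follow seronegative cows from turnout to housing, excluding other exposures. Friday's estimate will include a zero-savings scenario and recommend awaiting those results.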